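A yeast biologist would naturally assume that sorbitol, harmless alone, stays harmless alongside mating pheromone. For unknown reasons, the pair kills many cells. These stop making reporters and can glow red, so two compatible signalling responses look mutually exclusive.

Similarly, a protein fragment that displaces a scaffold from the Golgi suits brief experiments on rat sensory neurons. Over days it reduces survival, possibly by accumulating, and dying neurons get scored as unable to start axons. Both cases borrow reassurance from gentler conditions.

**Worked case**

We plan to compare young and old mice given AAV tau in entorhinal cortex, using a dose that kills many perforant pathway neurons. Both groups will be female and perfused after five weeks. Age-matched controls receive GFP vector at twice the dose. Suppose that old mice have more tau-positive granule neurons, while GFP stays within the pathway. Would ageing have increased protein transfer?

Again the control omits the injury, whose effects can be mistaken for the biology of interest. GFP alone corresponds to sorbitol alone, or the brief recording. Old mice might simply lose more terminals and leak more vector, exaggerating any age effect on transfer. Unlike dead yeast, however, the misleading cells would be alive, so a viability filter cannot remove them.

Transduction by vector from dying terminals, though supported only indirectly, is a leading explanation. Doubling GFP does nothing to exclude it, since GFP can itself appear downstream of a degenerating pathway. At each age, calculate entorhinal survival as 100 times the injected-side count divided by the opposite-side count. Add a GFP-plus-tau group, with total particles matched to GFP alone. If downstream GFP accompanies degeneration, withhold the claim about ageing and transfer.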